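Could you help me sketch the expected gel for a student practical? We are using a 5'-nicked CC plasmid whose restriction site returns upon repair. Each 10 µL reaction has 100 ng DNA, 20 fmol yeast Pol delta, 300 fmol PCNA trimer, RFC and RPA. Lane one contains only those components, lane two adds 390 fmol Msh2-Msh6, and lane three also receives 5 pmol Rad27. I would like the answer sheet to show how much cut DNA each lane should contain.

Draw product in lane one, almost none in lane two, and product again in lane three. A steadily rising series would mislead your students.

The deciding number is Msh2-Msh6 divided by PCNA trimer, which for you is 390/300 = 1.3. In lane one, Pol delta copies past the mispair by pushing the nicked strand aside. Draw one fragment at its normal position and the other higher, because it carries a flap. In lane two, the slight excess of Msh2-Msh6 nearly shuts that synthesis down. This requires its interaction with PCNA but does not require mispair binding. In lane three, Rad27 allows mature repair, as Exo1 would, so draw both fragments at their expected sizes. Its yield need not equal that of lane one.

Have students measure lane three against lane two, without subtracting lane one, and record total cut and mature DNA separately. Rehearse with your own stocks, including a Rad27-only addition, which can also give normal-sized bands. Finally, repeat lane two with PCNA well above 390 fmol, which should bring product back.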